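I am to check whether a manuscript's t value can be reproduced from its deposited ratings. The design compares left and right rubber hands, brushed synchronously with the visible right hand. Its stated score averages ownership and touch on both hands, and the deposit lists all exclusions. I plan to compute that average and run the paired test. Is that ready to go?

Undocumented exclusions would be the usual worry, but the list settles that.

The average catches my eye, because an unchanging component shrinks a change in its companion. An enzyme's effect on a few protein complexes likewise vanishes when all the complexes are measured together. Here, double touch can persist with a wrong-sided hand while ownership falls, so a test of whether side affects ownership should use ownership items alone.

My question, however, is only whether these ratings yield that number. Any dilution enters the authors' calculation and mine identically, so it cannot create or hide a mismatch. I will apply their exclusions, average the items as stated, run the paired test and compare the t values.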